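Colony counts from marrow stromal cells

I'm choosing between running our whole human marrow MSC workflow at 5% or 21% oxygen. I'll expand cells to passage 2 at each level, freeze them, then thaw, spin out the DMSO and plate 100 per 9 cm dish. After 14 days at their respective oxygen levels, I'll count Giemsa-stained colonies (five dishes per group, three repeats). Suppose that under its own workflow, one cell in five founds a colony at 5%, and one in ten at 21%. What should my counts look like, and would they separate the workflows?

You should see about 20 colonies per dish at 5% oxygen and about 10 at 21%. Sampling alone gives standard deviations of roughly 4 and 3, so most dishes will fall around 12–28 and 4–16, respectively, with occasional overlap. Five dishes will total about 100 versus 50 colonies per repeat, a gap of roughly four standard deviations of the difference, and all three repeats will total about 300 versus 150. Donor and thaw variation will add scatter, so compare the groups within each repeat and treat the repeats as your replicates.

The advantage could arise during the 14-day assay instead of during expansion, since oxygen differs at both stages. That would undermine a claim that expansion at 5% produces intrinsically more clonogenic cells. But you are choosing between whole workflows, and oxygen during colony growth is part of each, so a benefit at either stage counts.

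The straightforward reading holds: the counts should clearly separate the workflows, with 5% oxygen yielding about twice as many colonies per cell plated.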